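# Choosing a species tree method when genes lack many species

For summarizing single-copy gene trees, hybrid weighted ASTRAL is usually among the most accurate methods. In simulations with high incomplete lineage sorting and noisy gene trees, it beats unweighted ASTRAL-III when 20–60% of species are randomly missing per gene. At 80%, it falls behind ASTRAL-III and both weighted and unweighted ASTRID, although all four remain fairly close. The cause is unknown, and the two ASTRAL programs differ in search as well as weighting. Weighting ASTRID does not backfire at that level.

ASTRAL-III has its own failure. On real data with over 90% missing, it can miss about 30% of a reference tree's branches, largely because its search omits good splits. Asteroid is usually more accurate there, followed by unweighted ASTER, the newer ASTRAL.

The percentages are guides, since the reversal and the clade advice below are established for only one simulated setting. The reversal concerns weighted ASTRAL 1.4.2.3 and ASTRAL-III 5.7.8. How weighted methods rank on real sparse data, with other numbers of genes or species, or in later versions is not established.

For weighted analyses, keep weak branches and compute aBayes supports with IQ-TREE. Run either program as follows:

`astral-hybrid -x 1 -n 0.333 -i genes.tre -o species.tre`

`wastrid -n 0.333 -i genes.tre -o species.tre`

These commands rescale each support s to (3s − 1)/2, so do not also rescale by hand. Give unweighted methods the original gene trees, because IQ-TREE annotation resolves polytomies and can add false branches.

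Measure the fraction of species missing per gene, and see whether those present are scattered or confined to clades. Then choose:

- **Scattered, up to about 60% missing:** Use hybrid weighted ASTRAL. Weighted ASTRID is slightly less accurate but roughly a hundred times faster.
- **Scattered, between 60% and 80%:** Run hybrid weighted ASTRAL and ASTRAL-III, because the crossover is not established. Report conflicting clades as uncertain.
- **Confined to clades:** Prefer support-weighted ASTRID, with weighted ASTRAL for comparison. They tie near 10% missing, but ASTRID holds its accuracy as absences increase while both ASTRAL versions worsen. This is established up to about 45% missing.
- **Scattered, roughly 80% or more:** Run Asteroid and unweighted ASTER alongside ASTRAL-III. Treat unweighted ASTRID cautiously, since it ranges from competitive to worst. If you use it, impute missing distances with `-u -n -s`, though this is not a proven rescue.

In that last case, compare the three trees. If they agree, report that tree. Otherwise, add Asteroid's splits to ASTRAL-III's search and rerun it. If the quartet score rises, the first search was too narrow, so use the rerun. Either way, report remaining conflicts as uncertain. If you cannot run this comparison, use Asteroid.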